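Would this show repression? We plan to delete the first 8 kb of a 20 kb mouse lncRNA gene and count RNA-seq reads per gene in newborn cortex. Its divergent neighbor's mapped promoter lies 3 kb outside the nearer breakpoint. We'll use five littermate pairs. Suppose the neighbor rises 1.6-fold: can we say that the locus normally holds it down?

Most people would ask whether you'll clip the neighbor's promoter, but 3 kb of clearance answers that. My concern is that you treat the removed material as having one purpose, when whatever else it does will contribute to the result. Yeast researchers run into this when they strip lysines from GFP to prevent its degradation and get a poorly accumulating protein, possibly because folding suffers too.

Your 8 kb may contain the end of an unannotated antisense RNA that starts in the remaining 12 kb. Without that end, it could travel into the neighbor and be counted as its mRNA, with no repression lifted.

Deletions can erase stop signals on either strand, so the rise alone won't support your claim. Make the libraries stranded, and view both genotypes' coverage through both flanking genes, zoomed to weak signal. Look for a mutant-only bridge from breakpoint to neighbor, and verify it by strand-specific RT-PCR. If it's there, report only that this allele raises the counts.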